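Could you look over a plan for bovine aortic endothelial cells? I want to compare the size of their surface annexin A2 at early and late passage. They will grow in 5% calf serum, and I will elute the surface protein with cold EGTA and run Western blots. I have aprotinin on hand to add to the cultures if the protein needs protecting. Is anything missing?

If your eluate shows a shorter band, test two inhibitors together as well as separately. To find out, run it beside lysate made straight after elution and probe with a C-terminal antibody. Then give matched dishes 24 hours with vehicle, 30 µM chymostatin, 0.66 µM α2-antiplasmin, or both. Blot eluates and media, looking for small shifts and changes in sharpness as well as fading.

Aprotinin alone could mislead you. The human endothelial line HUV-EC-C, grown with serum, has its surface annexin A2 cut to about 33 kDa by two activities, one sensitive to chymostatin and the other presumably plasmin. Block either and cleaved protein remains, so a real contributor can look irrelevant. When that line is stripped with EGTA and recovers for a day in 2% serum, the pair holds nearly all the surface protein at 36 kDa, although release rises, as does one fragment in the medium.

Let your bovine cells show whether they follow suit. Compare passages with the simplest treatment that clears both eluates of fragments without skewing them through release.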